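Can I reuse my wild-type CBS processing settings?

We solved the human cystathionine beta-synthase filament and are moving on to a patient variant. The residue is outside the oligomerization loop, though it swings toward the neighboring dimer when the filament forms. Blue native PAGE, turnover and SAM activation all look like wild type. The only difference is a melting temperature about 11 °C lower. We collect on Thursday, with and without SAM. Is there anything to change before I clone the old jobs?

Best answer: Yes, replace the filament tracer with a blob picker for your first pass. A residue that reorients on assembly counts as an interface residue even outside that loop. Together with your ΔTm of −11 °C, that makes mostly free dimers a real possibility. The melting shift is only a warning, since a loosened domain could produce it too.

Your other assays offer less comfort than they seem to. CBS dimers turn over and respond to SAM without polymerizing, and a protein can show oligomer bands yet give no filaments on a grid. The cloned jobs could skip nearly all your protein.

Measure one dimer in your model, and set the blob diameter to match. Make the box about 1.5–2 times its longest axis, add a bigger pick for tetramers, and classify without references. Do not apply helical symmetry. Bring the tracer back if micrographs or classes show filaments.

Freeze wild type at the same concentration in the same buffer, so that you can interpret an absence. Screen the SAM sample separately after checking that it stays soluble, because ligand can change assembly. Few variants have been imaged, and yours may still polymerize.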